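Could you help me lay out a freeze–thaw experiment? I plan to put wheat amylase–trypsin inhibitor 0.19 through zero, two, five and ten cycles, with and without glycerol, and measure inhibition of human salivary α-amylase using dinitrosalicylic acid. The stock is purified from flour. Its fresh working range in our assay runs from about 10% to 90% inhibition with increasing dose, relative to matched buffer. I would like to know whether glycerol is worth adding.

Your stock comes from flour and already inhibits your chosen enzyme in a dose-dependent way. That gives you a baseline from which losses can be measured.

Missing activity is a concern with certain recombinant preparations. Wheat 0.19, CM1 and CM3 from Pichia SuperMan5, and CM3 from 293T cells, do not inhibit commercial α-amylase or trypsin, so fresh and damaged samples would look alike. Your material is active, and amylase is the right readout for it.

Prepare at least three independent tubes for each combination of cycle number and glycerol. Keep volume, protein concentration and thawing conditions constant. Assay a dilution series from every tube, equalising the final glycerol concentration across reactions and subtracting blanks without enzyme. Include unfrozen stock and a deliberately denatured aliquot in each run as the usual high and low controls.

Fit the concentration giving half-maximal inhibition and calculate retained potency as IC50(unfrozen)/IC50(cycled). Go ahead with salivary amylase, and adopt glycerol if it preserves more potency over the number of thaws you actually need.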